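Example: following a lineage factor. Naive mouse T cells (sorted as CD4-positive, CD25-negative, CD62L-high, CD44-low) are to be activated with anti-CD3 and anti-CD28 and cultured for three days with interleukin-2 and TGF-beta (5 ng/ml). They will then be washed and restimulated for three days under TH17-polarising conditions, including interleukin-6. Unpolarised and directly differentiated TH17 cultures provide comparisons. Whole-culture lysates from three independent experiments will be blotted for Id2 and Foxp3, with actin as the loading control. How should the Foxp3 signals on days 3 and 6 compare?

Let's draw the two phases. For the first three days, we give naive cells receptor stimulation, interleukin-2 and TGF-beta. STAT5 and SMAD signalling together induce Foxp3, usually in a majority of the cells. We then wash and restimulate with interleukin-6, which activates STAT3, opposes Foxp3 expression and favours RORγt. Freshly induced Foxp3 is vulnerable to this because the CNS2 region of its locus remains largely methylated. Any TGF-beta in the TH17 mixture may preserve some expression, but is unlikely to maintain the day-3 level.

We should ask whether pre-existing Tregs could distort this, since we sorted without a Foxp3 reporter. Some CD25-negative Tregs will get through, but with the CD62L and CD44 gates we would expect roughly a percent or two at most. To dominate the blot, they would have to rival the large induced population, which means outgrowing vigorously activated conventional cells many times over in three days. That is unlikely. Their more stable Foxp3 could contribute a faint residual band on day 6, but would not create or erase the main change.

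We should also remember that a lysate averages the culture. A weaker band could reflect less Foxp3 per cell, death of positive cells or outgrowth of negative ones. Outgrowth may well contribute over three days, but it pushes the band in the same direction as true downregulation. It matters only if we claim that individual cells converted, for which we would want to sort reporter-positive cells on day 3 and follow them.

So, relative to actin, we expect a strong Foxp3 band on day 3 and a clearly weaker one on day 6, probably still detectable. The unpolarised culture should show little or none, and the directly differentiated TH17 culture should be low, with the day-6 sample moving towards that level.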